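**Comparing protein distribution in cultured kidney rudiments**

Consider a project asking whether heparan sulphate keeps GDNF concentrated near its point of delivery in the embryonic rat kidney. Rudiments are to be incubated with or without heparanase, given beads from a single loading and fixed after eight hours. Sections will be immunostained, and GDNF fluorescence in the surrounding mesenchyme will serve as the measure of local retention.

A quick reading would blame any weak staining on poor retention, when the bead itself might have run low. Such depletion occurs with Fgf8 in embryonic mouse forebrain explants. Following heparanase, bead signal approximately halves in four hours while controls stay level, and a gradient that exceeds control at one hour nearly disappears. Whether GDNF beads in kidney behave similarly is not established, so the assay needs its own check.

Fix separate rudiments at the endpoint and at two or more early times, since profile differences can reverse. Handle both groups in parallel, stain sections together and use one unsaturated exposure. Before masking, record background-subtracted intensity in a thin band at each bead's outer edge. A group difference exceeding the scatter among rudiments indicates unequal sources.

For any time showing depletion, report it and explain that the effects of source and tissue cannot be distinguished, whatever the earlier samples show. Reserve statements about the mesenchyme for times at which treated and control beads give matching signals.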